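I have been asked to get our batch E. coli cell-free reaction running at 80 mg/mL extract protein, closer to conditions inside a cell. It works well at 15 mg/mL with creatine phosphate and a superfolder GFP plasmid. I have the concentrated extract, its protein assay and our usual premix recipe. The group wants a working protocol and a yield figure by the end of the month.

My instinct is to keep the premix and adjust magnesium, but that could cost me most of the yield. The best nucleoside triphosphate (NTP) level rises with extract concentration, and magnesium alone is unlikely to rescue a reaction this dense.

So the NTPs come out of the premix. I'll call 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP 1×. With 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, my starting point is 2× and about 14 mM added magnesium. I'll test 1×, 2× and 3× at both extract concentrations, continuing toward 6× if yield keeps climbing. High NTPs inhibit dilute reactions, so I can't choose the level at 15 mg/mL.

Then I'll retune magnesium, counting extract carryover and about 3.3 mM of magnesium-binding nucleotide per 1×. Dense extract autofluoresces, so I'll quantify unboiled GFP on SDS-PAGE beside purified standards.

I should expect recovery toward our ordinary yield, with little beyond it. These numbers have narrow support, so I'll repeat on separate days.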